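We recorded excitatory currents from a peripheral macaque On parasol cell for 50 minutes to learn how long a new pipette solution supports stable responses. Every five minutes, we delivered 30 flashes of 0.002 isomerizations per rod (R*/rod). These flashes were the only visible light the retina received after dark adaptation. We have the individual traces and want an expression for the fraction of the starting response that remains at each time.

Start with what produces a response. For a flash of strength F at time t, write the mean response schematically as

R(t) = F × A × S(F, H) × D(t).

Here A is the gain without suppression, S is the fraction passed by the circuit nonlinearity that suppresses weak signals in darkness, and H is the light history. D describes drift, with D(0) = 1.

Dividing by F gives the gain G. At a fixed flash strength, dividing again by the initial gain gives

G(t)/G(0) = D(t) × S(F, H now)/S(F, H initial).

Repeated dark responses therefore measure drift whenever the two S terms match. After adapting backgrounds, they may not. Exposure appears to weaken the suppression even with negligible bleaching, so a rising S can conceal a falling D. Such experiments need their dark data collected first and their drift tracked on a background near 0.05 R*/rod/s.

This retina, however, saw no backgrounds, only sparse blocks of identical, very weak flashes. Both F and the adaptation state stay the same, so S cancels and leaves

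D(t) = G(t)/G(0).

The ordinary comparison with the first dark block is the right one.

1. Subtract the preflash baseline from each trace.
2. Integrate the current over the same response window on every trial.
3. Average within each block and divide by 0.002 R*/rod to obtain G.
4. Divide each block's gain by the first block's gain to obtain D.
5. Estimate its standard error as D × √[(SEt/G(t))² + (SE0/G(0))²], where SEt and SE0 are the standard errors of the two gains, treated as independent.
6. Plot D against time and find where it departs persistently from one by more than its uncertainty allows.

That time marks the end of this cell's stable period. Repeat in other cells before attributing the duration to the solution.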